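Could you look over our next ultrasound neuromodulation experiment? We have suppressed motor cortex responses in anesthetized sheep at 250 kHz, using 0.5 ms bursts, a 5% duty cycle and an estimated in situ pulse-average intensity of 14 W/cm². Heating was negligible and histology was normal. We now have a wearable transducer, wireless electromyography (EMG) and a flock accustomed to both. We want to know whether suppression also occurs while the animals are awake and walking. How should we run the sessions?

Find each sheep's tolerated intensity before collecting data. Most awake sheep may shake their heads or move suddenly at your current setting, which would contaminate the EMG. Normal histology and negligible heating do not establish tolerance. The cause is unknown, although the scalp receives the beam before the skull weakens it.

1. Estimate in situ intensity as the free-water value times 0.26.
2. Sonicate each animal for about ten seconds while watching it.
3. If it reacts, lower the intensity and repeat until it stays undisturbed. Expect to finish near 5 W/cm², about a third of your setting, and occasionally near a tenth. The evidence is limited, so let each animal's behavior decide.
4. Record that intensity and use it for off-target controls too. Randomize on-target, off-target and no-ultrasound sessions, and exclude unrelated movement using video.
5. Sonicate for one minute during steady walking. Express rectified EMG from both hind limbs as percentage change from baseline in 30-second segments.

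Suppression can remain detectable at the lower dose. Look for a reversible contralateral decrease of several percent that the controls lack.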